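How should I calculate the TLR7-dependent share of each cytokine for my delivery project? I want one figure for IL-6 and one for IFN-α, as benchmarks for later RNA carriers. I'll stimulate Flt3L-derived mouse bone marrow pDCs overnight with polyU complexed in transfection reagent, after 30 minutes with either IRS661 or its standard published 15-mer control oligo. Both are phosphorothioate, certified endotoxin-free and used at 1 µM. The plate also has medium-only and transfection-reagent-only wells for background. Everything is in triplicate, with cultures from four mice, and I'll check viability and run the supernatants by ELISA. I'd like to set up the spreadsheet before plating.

The obvious formula is one minus the ratio of the IRS661 response to the control-oligo response, after background subtraction. That equals the TLR7-dependent share only if IRS661 blocks the receptor completely and selectively, and the control leaves the response intact.

What makes the standard control inert? Such oligos are chosen to lack inhibitory sequence motifs, which can be sufficient against CpG DNA or a strong small-molecule agonist. But the phosphorothioate backbone can itself suppress RNA sensing through TLR7 without any special motif. PolyU also depends on a transfection complex, whose uptake or integrity a polyanion at 1 µM could disturb. The control therefore risks being an inhibitor in this assay.

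Would the plate reveal that? Every polyU well contains an oligo, so it would not. Background wells, viability and endotoxin certification address other problems, and four mice would simply reproduce the bias. If an uninhibited response were 100, the control gave 20 and IRS661 gave 10, the spreadsheet would report 50% despite 90% suppression. Because IFN-α and IL-6 depend on different signalling branches, the distortion could also differ between them and look like biology.

Is adding polyU alone enough? It would expose an active control, but could not show whether IRS661 removed TLR7 signalling or reduced delivery to every RNA sensor. That distinction matters for benchmarks, since interference may vary with the carrier. PolyU responses in pDCs should be largely TLR7-dependent, but measuring the share calls for removing the receptor without disturbing delivery.

I would base the benchmark on oligo-free polyU stimulation of wild-type and matched TLR7-knockout pDCs, plated at equal numbers. For each cytokine, average the triplicates and subtract that culture's reagent-only background. Calculate the share as 100 times one minus the knockout-to-wild-type ratio, then report the mean and uncertainty across four independently prepared pairs of cultures. Build the spreadsheet around that comparison, and do not label the IRS661-to-control ratio as the TLR7-dependent share.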